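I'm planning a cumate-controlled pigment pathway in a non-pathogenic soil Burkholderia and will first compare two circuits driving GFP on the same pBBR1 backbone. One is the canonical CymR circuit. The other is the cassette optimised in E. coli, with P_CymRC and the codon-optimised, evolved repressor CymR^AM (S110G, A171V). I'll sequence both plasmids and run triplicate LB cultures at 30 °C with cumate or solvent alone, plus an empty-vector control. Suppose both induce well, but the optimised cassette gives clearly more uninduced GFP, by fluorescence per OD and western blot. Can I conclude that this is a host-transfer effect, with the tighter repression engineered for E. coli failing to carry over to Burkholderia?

I first need to know whether the extra uninduced GFP would be real. The empty vector accounts for autofluorescence, and agreement with the western makes an optical or OD artefact unlikely. Sequencing excludes a damaged repressor or operator in the starting plasmids, and good induction shows that both circuits regulate in Burkholderia. With a shared backbone and matched solvent controls, I would accept that the optimised cassette has higher basal output under these conditions.

Calling that a transfer effect takes another step. I would be saying that this cassette is tighter than my canonical circuit in E. coli and loses that advantage in Burkholderia. There is a plausible route, since E. coli codon choices and expression signals could supply too little repressor in a GC-rich host. But I have measured only one host, and I am inferring the other half of the comparison from the word "optimised".

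That word does not establish the ranking. An evolved sensor is improved relative to its own parent, in a particular vector and for particular criteria, which can include dynamic range, sensitivity and specificity. Its parent need not be my canonical circuit, and a larger induction ratio need not mean a lower baseline. Suppose P_CymRC is simply the stronger promoter, or my canonical construct makes more repressor. The optimised cassette could then give more uninduced GFP in both species while inducing well in both. Moving it onto pBBR1 could also have changed its behaviour independently of the host. I would see exactly the proposed result, with no advantage lost on entering Burkholderia.

Since pBBR1 replicates in E. coli, I can distinguish these readings by running the same two plasmids there, in LB at 30 °C with the same controls, comparing basal and induced output. A reversed basal ranking would support a host effect, whereas a similar excess in both species would point to the constructs.

Without that comparison, I run a substantial risk of blaming the host for a property of the cassette. I can conclude only that it gives more uninduced expression in my Burkholderia strain.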